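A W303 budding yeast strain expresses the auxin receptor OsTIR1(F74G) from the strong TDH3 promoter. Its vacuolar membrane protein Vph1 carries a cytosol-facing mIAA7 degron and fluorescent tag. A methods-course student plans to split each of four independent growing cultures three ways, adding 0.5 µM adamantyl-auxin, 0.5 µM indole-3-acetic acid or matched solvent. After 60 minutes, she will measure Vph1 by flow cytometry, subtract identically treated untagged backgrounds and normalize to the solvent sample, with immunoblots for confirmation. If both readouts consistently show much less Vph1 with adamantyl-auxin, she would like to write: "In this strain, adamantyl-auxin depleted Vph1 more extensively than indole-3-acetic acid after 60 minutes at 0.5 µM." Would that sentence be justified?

The first thing to consider is whether the comparison is fair. The F74G receptor is designed to favour bulky auxins, and 0.5 µM is far below the usual working concentration of indole-3-acetic acid. That would undermine a claim about the best each compound can achieve, but her sentence specifies the strain, dose and time. Differences in uptake or stability would likewise help explain the result without contradicting it.

Strong receptor expression could cause some Vph1 degradation without added ligand, or allow a response to indole-3-acetic acid. However, all three samples come from the same culture and share that starting level, and she does not claim that either background is absent. If too little Vph1 remained to measure, she would not obtain the consistent difference you describe.

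Next, could the signal mislead her? Fluorescence from the compounds, or changes in cellular autofluorescence, are handled by the identically treated untagged cells. Vph1 is a membrane protein, so it might be delivered into the vacuole, where the fluorescent tag could persist or be quenched. Flow cytometry alone could therefore misjudge the amount of intact protein, but the immunoblot checks this independently through loss of the full-length band. Vph1 depletion could itself change vacuolar acidity, but that would not affect a denatured sample on a blot either.

Finally, could a growth difference account for it? Sixty minutes is less than one normal doubling, so dilution alone could not even halve the protein. In any case, “depleted” makes no claim about the route of removal. Four independent cultures, each split across all treatments, provide appropriate paired replication.

If both readouts consistently show the large difference she anticipates, the sentence is justified as written, and she can go ahead as planned.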